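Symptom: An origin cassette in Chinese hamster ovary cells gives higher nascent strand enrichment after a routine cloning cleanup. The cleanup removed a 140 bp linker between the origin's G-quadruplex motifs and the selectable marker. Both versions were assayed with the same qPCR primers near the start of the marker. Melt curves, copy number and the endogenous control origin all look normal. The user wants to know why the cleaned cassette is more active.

The missing linker lay between the motifs and the primers, so the amplicon now sits 140 bp closer to the expected initiation peak. Long strands do not flatten that peak, and position alone might double the reading.

For the cleaned cassette, move the amplicon 140 bp further into the marker, matching the original motif-to-midpoint distance within about 20 bp. Calibrate both pairs on genomic DNA and remeasure. The effect's size is poorly established, so test several matched distances. Accept increased activity only if the gain is consistent across them.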